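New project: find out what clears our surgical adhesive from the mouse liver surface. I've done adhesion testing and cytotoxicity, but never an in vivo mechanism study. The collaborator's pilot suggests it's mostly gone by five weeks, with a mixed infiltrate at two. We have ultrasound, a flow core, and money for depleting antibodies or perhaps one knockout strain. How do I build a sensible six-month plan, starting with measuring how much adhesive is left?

I'd measure remaining adhesive with a covalently attached near-infrared dye, recovered by digesting the whole treated lobe and read against standards in liver homogenate. Ultrasound is useful for trends, but can confuse thin adhesive with scar.

- In month one, check that labelling preserves adhesion and validate recovery from a fixed dose, say 10 to 20 µl. If it won't digest, use serial sections. Incubate adhesive in buffer, serum, and macrophage and activated neutrophil cultures too, with and without oxidase or protease inhibitors. Similar loss in buffer suggests simple hydrolysis.
- In months two and three, harvest five mice each at days 0, 3, 7, 14 and 35, with extras for flow and histology. Include peritoneal lavage, because cavity macrophages can migrate directly onto injured liver.
- In months four and five, deplete the leading candidate, probably macrophages. Use eight to ten mice per group, with 100 to 200 µl clodronate or control liposomes IP twice weekly, and harvest near the adhesive's half-life. Choose anti-Ly6G if neutrophils dominate.
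- Keep month six for confirmation by a second method, such as anti-CSF1R.

Verify depletion at the adhesive itself, since blood counts can mislead, and look for detached pieces at every necropsy. Unchanged clearance leaves those cells' role unresolved, because a few survivors may be enough. Buy a knockout only if the cultures point to a specific pathway. If that is oxidation, I'd replace depletion with gp91phox-deficient mice, whose phagocytes all lack the oxidative burst, and controls matched for sex and background.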